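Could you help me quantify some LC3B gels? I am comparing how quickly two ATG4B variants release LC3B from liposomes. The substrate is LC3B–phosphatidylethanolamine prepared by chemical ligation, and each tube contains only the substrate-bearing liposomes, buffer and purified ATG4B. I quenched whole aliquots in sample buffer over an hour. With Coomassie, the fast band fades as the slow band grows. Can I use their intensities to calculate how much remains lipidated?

Yes, your existing gels are suitable. The fast band becomes ambiguous when ATG7 and ATP are present, because they generate soluble AMPylated LC3B that can run with the lipidated form. Such reactions call for pelleting the liposomes and checking a control without ATG3. Your substrate was made chemically and your tubes contain neither ATG7 nor ATP, so that intermediate has no source.

Proceed with ordinary densitometry:

1. Measure both LC3B bands in each lane, subtracting local background and staying within the stain's linear range.
2. Calculate **% still lipidated = 100 × fast band / (fast band + slow band)**.
3. Use a time-zero sample to establish the starting percentage, and incubate substrate without protease to confirm that it is stable for the hour.
4. Plot the percentage against time and compare the early, approximately linear slopes at matched enzyme and substrate concentrations.
5. Repeat with independently assembled reactions to estimate uncertainty.

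If one variant has nearly finished by your first time point, sample sooner or dilute both enzymes equally. There is no need to add a centrifugation step.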